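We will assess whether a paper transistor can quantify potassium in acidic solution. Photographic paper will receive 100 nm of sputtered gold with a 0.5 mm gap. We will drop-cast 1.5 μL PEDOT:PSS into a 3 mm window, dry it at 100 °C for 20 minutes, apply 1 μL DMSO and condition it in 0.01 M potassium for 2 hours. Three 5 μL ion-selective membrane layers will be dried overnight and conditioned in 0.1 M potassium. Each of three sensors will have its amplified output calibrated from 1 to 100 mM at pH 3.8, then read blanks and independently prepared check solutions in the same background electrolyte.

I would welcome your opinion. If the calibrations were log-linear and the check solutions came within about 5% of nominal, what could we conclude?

The obvious reading is that these paper transistors can quantify potassium at pH 3.8. Log-linear calibration is what an ion-selective membrane should give, and recovering independently prepared solutions shows that the calibration predicts concentrations it was not fitted to.

Drop-casting could give the three sensors different channel and membrane thicknesses. Channel thickness affects transconductance and hence the calibration slope, while membrane thickness mainly affects resistance and response time. This would undermine the result if one calibration were applied to every sensor, or if one device's sensitivity were presented as that of the design. Here, however, each sensor reads the checks against its own calibration, so its particular gain is already accounted for. The three slopes will also give a first indication of how much fabrication varies.

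The straightforward conclusion holds. Individually calibrated sensors of this design quantify potassium in this background electrolyte at pH 3.8, with a log-linear response from 1 to 100 mM and accuracy of about 5% at the concentrations checked.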